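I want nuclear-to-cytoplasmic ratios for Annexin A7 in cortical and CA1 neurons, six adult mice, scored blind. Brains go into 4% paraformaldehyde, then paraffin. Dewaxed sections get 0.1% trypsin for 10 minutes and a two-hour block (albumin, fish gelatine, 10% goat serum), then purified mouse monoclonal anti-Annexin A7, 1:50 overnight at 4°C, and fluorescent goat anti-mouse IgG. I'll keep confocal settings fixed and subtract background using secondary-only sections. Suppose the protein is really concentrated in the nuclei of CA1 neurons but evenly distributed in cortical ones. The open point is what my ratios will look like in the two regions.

Anti-mouse secondary will also detect the tissue's own IgG, but that lies mainly in vessels, and the secondary-only sections account for it. They cannot reveal whether the primary binds some other nuclear molecule after fixation and trypsin. To erase the regional contrast, though, such binding would have to swamp the real signal or favour cortical nuclei. Nothing suggests either, and both regions receive identical processing, so modest cross-reactivity would shift both ratios while preserving their order.

I expect ratios clearly above 1 in CA1 and near 1 in cortex. I'll measure in planes through the middle of each nucleus and compare paired regional means across the six mice.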